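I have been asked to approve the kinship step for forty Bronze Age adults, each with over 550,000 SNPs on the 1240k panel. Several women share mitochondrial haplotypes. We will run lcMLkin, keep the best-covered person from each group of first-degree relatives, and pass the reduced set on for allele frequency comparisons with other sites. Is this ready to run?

Relatives sorted by a summary estimate make me pause, because an error can carry a pair into the neighbouring class unnoticed. For reasons unknown, lcMLkin can overstate k0, the unshared fraction of the genome, and put a well-covered parent and child among the siblings. In a pedigree that erases a generation, so I would want shared segments and mismatch profiles first.

To do harm, though, the two labels must lead to different actions. Here we keep one person from the pair either way. A mother and daughter called sisters are still first-degree relatives, and the same woman is retained. Nobody is assigned a generation. I'll approve the lcMLkin screen as written.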